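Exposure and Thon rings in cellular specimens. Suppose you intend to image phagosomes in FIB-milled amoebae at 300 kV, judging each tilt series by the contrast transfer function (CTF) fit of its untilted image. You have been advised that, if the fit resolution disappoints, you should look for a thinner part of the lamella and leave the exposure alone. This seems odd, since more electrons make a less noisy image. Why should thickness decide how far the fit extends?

The mechanism is unsettled. Thick areas scatter more electrons inelastically or repeatedly, span more defocus, and may be more contaminated or less well vitrified. The behaviour itself is clear: in untilted images of these lamellae, thinner areas fit further, whereas going from about 1 to 9 e⁻/Å² raises the confidence score and leaves fit resolution roughly unchanged. When fits disappoint, reconstruct the series, measure local thickness and plot resolution against it at similar dose and defocus. Choose phagosomes in areas that are already thin, keeping 3° steps at about 3.2 e⁻/Å² per image.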